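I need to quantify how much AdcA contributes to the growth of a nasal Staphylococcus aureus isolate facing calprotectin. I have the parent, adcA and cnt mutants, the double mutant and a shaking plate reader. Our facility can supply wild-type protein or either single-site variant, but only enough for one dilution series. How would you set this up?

The consequential choice is between the whole challenge and a dissected version. Dissection looks like a way to isolate one shortage, but nutrients that are no longer withheld can alter how cells obtain the scarce one.

For a zinc importer, the tempting choice is zinc-only calprotectin. It leaves manganese and iron free, which probably impairs zinc delivery by Cnt's metallophore. Cells can then lean harder on AdcA, and you would credit it with a role that it may lack against native protein.

Order wild type, as each variant makes a different metal environment. Use 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc. Avoid extra manganese, which could recreate the problem. Titrate up to strong inhibition of the parent, and express each strain's growth relative to its untreated control. If the adcA mutant matches the parent, look for overlapping functions by asking whether the double mutant fares worse than either single.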